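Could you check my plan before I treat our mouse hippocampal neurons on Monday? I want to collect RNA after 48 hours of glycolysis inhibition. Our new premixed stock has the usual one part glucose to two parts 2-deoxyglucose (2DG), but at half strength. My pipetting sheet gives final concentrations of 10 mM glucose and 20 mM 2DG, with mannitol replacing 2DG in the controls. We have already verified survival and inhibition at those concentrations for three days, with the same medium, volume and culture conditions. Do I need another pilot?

Go ahead and treat at the final concentrations on your sheet. A new survival titration would be needed if both sugars were more dilute in the well, because neurons can die as absolute glucose falls, even at an unchanged ratio and with less inhibitor. Here only the stock is weaker. Your cells still receive 10 mM glucose and 20 mM 2DG, under conditions you have checked beyond the planned exposure. Run the mannitol controls alongside, inspect the cultures as usual, and collect the RNA at 48 hours.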